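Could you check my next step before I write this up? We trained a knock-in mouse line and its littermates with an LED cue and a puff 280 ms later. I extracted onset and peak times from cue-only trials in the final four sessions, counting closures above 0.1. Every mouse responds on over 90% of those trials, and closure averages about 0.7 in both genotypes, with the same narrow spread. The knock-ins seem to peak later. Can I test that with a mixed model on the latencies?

Eyelid recordings contain small spontaneous movements, and some cross a 0.1 cutoff at arbitrary times. In animals that rarely give a learned blink, these account for a sizable part of what gets counted and tend to draw average onset and peak toward the middle of the search window. That is why genotypes of unequal learning strength should be compared with trial amplitude in the model.

Your genotypes both respond almost every time, with large closures of matching size. There is no weak learner whose average could be diluted in this way, so yes, use the test you proposed.

Take the cue-only trials with a quiet baseline, and make sure your search extends well past 280 ms so that late peaks are not cut off. Fit `peak_time ~ genotype + factor(session) + (1|mouse) + (1|mouse:session)`, then do the same for onset. Present the differences in milliseconds with confidence intervals, next to the response rates and sizes. If the later peak holds up, you can describe it as a change in timing.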